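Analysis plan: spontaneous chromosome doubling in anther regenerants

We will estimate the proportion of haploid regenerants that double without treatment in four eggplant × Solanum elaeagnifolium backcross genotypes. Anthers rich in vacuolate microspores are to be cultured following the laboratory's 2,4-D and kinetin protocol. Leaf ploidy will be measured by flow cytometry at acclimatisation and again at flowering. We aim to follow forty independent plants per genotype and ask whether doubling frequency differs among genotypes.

Every ploidy record comes from a plant regenerated through either an embryo or a callus, and the induction medium influences which. Certain genotypes of this cross yield callus alone on the standard medium but yield embryos, about a month sooner, on a low-sucrose alternative. Using only our protocol could leave genotypes missing or confound genotype with regeneration route.

A pilot will therefore allocate anthers from each bud equally to standard medium and to the complete alternative: 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Handling will be identical. Embryos and callus will be separate outcomes at months one and two, because a pooled response rate can hide the switch.

Doubling will be calculated as initially haploid plants that become diploid, divided by all initially haploid plants retested, and reported by genotype, medium and route. Plants already diploid will be listed separately and accepted only with near-total loss of donor heterozygosity.

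Each genotype's main culture will use the alternative if it produces more microspore-derived embryos, and otherwise standard medium with callus regeneration.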